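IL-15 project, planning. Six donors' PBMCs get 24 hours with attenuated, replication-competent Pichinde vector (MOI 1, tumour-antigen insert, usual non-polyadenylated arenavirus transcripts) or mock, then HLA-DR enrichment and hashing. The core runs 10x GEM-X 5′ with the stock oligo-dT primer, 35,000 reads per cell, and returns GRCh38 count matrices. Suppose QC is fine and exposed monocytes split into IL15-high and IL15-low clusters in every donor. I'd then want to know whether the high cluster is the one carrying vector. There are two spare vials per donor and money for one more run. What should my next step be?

The matrices can't tell me, because GRCh38 contains no Pichinde sequence. Even if my antigen insert matches a human gene, its counts could be mixed with endogenous expression. The tempting move is to thaw the spare vials and repeat with vector-specific primers, on the grounds that oligo-dT won't capture transcripts without tails. Before spending my only run, though, I should ask whether those molecules are really absent from the libraries I already have.

Oligo-dT is imperfectly selective. At reverse-transcription temperatures it also primes on internal A-rich stretches, and a replicating arenavirus can make a great deal of RNA in 24 hours. In the 5′ chemistry, the cell barcode comes from the template-switch oligo, so an internally primed copy that reaches the capped end of a viral message can be barcoded normally. Capture may be poor per molecule yet adequate per cell. Any such reads would be sitting unmapped in the raw files.

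Would they mean carriage? Free inoculum and RNA from dying cells could reach any droplet, but mock cells pooled in the same lane, along with empty droplets, give me that background. Counts well above it would support cell-associated vector, though monocytes can swallow infected debris, so I wouldn't claim productive replication. Dropout is the larger risk. At 35,000 reads per cell, an individual zero won't prove absence. Still, I'm comparing whole clusters across six donors, which tolerates missed cells provided I allow for differences in total counts. Nor can I substitute an interferon signature, since bystanders respond to interferon and can raise IL15 themselves.

So I'll ask the core for the FASTQs and realign to GRCh38 plus the full vector segments, including the insert and counting both strands, then compare clusters within each donor against background. I think usable signal is more likely than not. The vials and money stay untouched, going to a run with vector-specific primers only if those counts prove too sparse.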